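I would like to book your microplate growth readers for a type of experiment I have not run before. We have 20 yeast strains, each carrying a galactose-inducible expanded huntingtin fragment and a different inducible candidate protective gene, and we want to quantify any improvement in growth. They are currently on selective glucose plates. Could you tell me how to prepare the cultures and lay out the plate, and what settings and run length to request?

Request 72 hours at 30°C, reading OD600 every 15 minutes with continuous orbital shaking. Book a pilot with controls first, then three runs on separate days.

1. Include huntingtin plus empty vector as your baseline, a short polyQ strain as your healthy control, and a known suppressor such as Hsp104 if available.
2. Grow three independent transformants per strain overnight in selective 2% raffinose, since glucose represses induction. Dilute to OD600 0.2 next morning and grow for four to six hours.
3. Dilute to a cuvette OD600 of 0.05 in selective 2% galactose, and load 200 µl per well in clear, flat-bottomed 96-well plates. Prepare matching glucose wells to reveal general growth defects.
4. Fill the outer wells with sterile medium as blanks and evaporation protection. The inner 60 hold one transformant of every strain in both sugars, plus replicated controls. Use a different transformant and shuffled positions for each run.
5. Use a lid, heated slightly above the plate temperature if possible, to prevent condensation.
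6. Subtract blanks and compare area under the curve with the same plate's vector control. Inspect the curves too, because sudden late growth in one well often means escapers. Late growth that recurs with a candidate but not vector supports suppression.

If your candidates are also galactose-induced, huntingtin may aggregate before they act. Overnight preculture in 2% galactose can reveal such rescue in spot tests and may help in liquid, so pilot both routes, checking that vector stays inhibited.

If the pilot shows weak toxicity, check that your strain is [PIN+]. Confirm hits with a spot test and a huntingtin blot, since reduced expression also looks like protection.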